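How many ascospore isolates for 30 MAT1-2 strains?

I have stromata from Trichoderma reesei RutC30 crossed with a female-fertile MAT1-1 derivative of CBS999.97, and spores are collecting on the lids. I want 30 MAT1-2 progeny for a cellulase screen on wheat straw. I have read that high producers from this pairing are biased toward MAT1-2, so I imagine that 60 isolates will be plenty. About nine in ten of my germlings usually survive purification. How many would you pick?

Progeny counts include only the spores that live, and with a heavily mutagenized, rearranged parent such as RutC30, those need not split 1:1. In your pairing, expect roughly a quarter to be MAT1-2, so 60 isolates would yield around 15.

The bias you read about is enrichment over that low baseline. MAT1-2 is more frequent in strong secretors than in weak ones, yet remains a minority in both.

Use the whole-population fraction, p, and take the smallest n with np − 1.645√(np(1−p)) ≥ 29.5 for about 95% assurance. At p = 0.25, that means 154 viable isolates, compared with an average requirement of 120. A cautious p of 0.20 gives 194. Dividing by your 0.9 survival rate, I would pick 172 germlings, or 216 to be careful.

Put about 30 spores on each water-agar plate, allow at least 48 hours at 30°C, and take every germling from each plate you start.

The evidence covers only one parental pair, and spore death from rearrangements is an unproven explanation. Score your first 50–100 against both fertile testers and adjust p accordingly.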